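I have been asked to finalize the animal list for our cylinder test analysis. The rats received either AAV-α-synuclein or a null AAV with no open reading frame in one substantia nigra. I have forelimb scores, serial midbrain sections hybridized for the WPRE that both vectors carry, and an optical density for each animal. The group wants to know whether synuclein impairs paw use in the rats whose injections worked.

A shared density cutoff could discard well-injected controls. I should expect weak puncta from the null and filled cells from the coding vector, even with a higher null dose or neuron loss from synuclein, probably because non-coding RNA stays nuclear or decays faster. The evidence is limited, so I will check the patterns at high magnification.

I will base inclusion on the fraction of the nigra lying within the territory of labeled cells, counting those with isolated puncta. Paw scores will not be normalized to density. Claiming equal delivery would require tissue vector DNA from before degeneration.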